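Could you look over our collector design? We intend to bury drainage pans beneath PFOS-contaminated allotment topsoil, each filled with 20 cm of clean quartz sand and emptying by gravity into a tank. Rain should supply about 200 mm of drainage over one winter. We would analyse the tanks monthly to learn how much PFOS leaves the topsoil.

Your tanks could seriously understate that loss. In steadily irrigated lysimeters, thick, drained sand retains PFOS, postponing its main arrival for months. The delay under intermittent rain is uncertain, so check yours before digging.

Drip PFOS at leachate strength through miniature pans with and without sand, at your field's unsaturated flow per unit area. If the sand's extra lag consumes a sizeable part of 200 mm, first try shallower or sand-free miniatures with your soil, checking lag, fines and soil wetness.

Extract whatever sand you install when sampling ends, and balance its PFOS alongside soil and tanks.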